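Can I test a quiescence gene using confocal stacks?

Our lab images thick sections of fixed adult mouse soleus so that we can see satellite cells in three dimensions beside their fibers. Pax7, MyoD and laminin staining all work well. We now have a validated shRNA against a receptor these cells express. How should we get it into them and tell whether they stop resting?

**Best answer:** Use concentrated RCASBP(A) encoding your shRNA and mCherry in Pax7-CreERT2;Rosa26-LSL-tva mice. Give three consecutive daily tail-vein doses, starting three days after tamoxifen. RCAS prefers cycling cells, but this schedule can mark enough in undamaged muscle. A preparatory injury would itself end quiescence.

Collect stacks three weeks after dosing. With scrambled shRNA, expect Pax7 in over 95% of red single cells and MyoD in under 5%. Increased MyoD and more red fibers per red cell signal activation.

Labs report uneven success, so check your labeling yield in trial stacks.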